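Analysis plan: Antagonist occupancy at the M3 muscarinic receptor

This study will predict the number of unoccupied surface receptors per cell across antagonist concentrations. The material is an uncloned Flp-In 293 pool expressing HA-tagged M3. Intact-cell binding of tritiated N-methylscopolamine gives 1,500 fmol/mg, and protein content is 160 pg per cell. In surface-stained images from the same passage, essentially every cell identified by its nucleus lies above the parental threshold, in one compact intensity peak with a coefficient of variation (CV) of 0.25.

Choice of distribution. Broad mixtures must be modelled alongside a narrow distribution when the only grounds for uniformity are single-site integration and drug selection, because some receptors then range from undetectable to very high levels. Here, expression has been measured in the compartment the radioligand reaches. Counting by nuclei would have revealed negative cells, and the images show one compact positive population. We will therefore use a single narrow distribution.

Parameters. The mean will be M = 0.602 × 1,500 × 160, approximately 144,000 receptors per cell. We will draw 20,000 counts from a lognormal with σ² = ln(1 + 0.25²), or 0.061, and μ = ln(M) − σ²/2, or 11.85.

Outcome. At each free antagonist concentration A, a cell with R receptors will have R/(1 + A/Kd) unoccupied, where Kd is the antagonist's dissociation constant. We will report the median and the 5th and 95th percentiles.

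Verification. Before calculating occupancy, we will confirm that the simulated counts recover the binding mean and the imaged spread.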